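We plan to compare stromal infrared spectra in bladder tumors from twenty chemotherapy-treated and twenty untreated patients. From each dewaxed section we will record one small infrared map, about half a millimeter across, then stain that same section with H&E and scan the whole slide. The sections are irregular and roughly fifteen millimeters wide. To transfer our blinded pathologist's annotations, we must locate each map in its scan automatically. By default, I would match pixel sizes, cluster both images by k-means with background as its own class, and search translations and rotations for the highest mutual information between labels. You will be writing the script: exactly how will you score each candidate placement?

We are looking for a half-millimeter patch in a section thirty times wider, so there are several hundred distinct fields and many more shifts and rotations. Taking the highest mutual information assumes that the true placement shares more label structure than every one of those rivals.

Let's first decide which pixels count. If we pad the map to the slide's size and call the padding background, unmeasured pixels swamp the joint histogram. We therefore use only the measured footprint and require it to lie inside the scan. Using the same section makes a rigid transform reasonable, and mutual information does not care that cluster numbers differ between images.

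Now suppose a third of our map is empty, at an edge or tear. Tissue versus background is the clearest contrast in both modalities, and matching it earns up to about 0.9 bits. Many stretches of a long, irregular border could collect nearly all of that, with small differences in outline outweighing weak agreement within the tissue. Even for an interior map, a gap in the H&E can line up with an infrared stromal cluster and score well, because mutual information happily pairs stroma with glass. We would then transfer the wrong annotations. Simply dropping background is also unsafe, since tiny remaining overlaps give inflated scores.

So we use background only to decide which placements are admissible, requiring the tissue masks to agree over, say, 90% of the footprint and retain 90% of the infrared tissue pixels. Those tolerances are starting guesses. We cluster tissue pixels alone, tabulate infrared label i against H&E label j wherever both show tissue, and sum p(i,j) log[p(i,j)/(p(i)p(j))]. Our score is that tissue-only mutual information multiplied by the fraction of infrared tissue retained.

Fairly uniform stroma still carries a real risk of a chance winner. We accept the top placement only if it clearly beats the best spatially separate peak, and send near ties for blinded visual placement.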